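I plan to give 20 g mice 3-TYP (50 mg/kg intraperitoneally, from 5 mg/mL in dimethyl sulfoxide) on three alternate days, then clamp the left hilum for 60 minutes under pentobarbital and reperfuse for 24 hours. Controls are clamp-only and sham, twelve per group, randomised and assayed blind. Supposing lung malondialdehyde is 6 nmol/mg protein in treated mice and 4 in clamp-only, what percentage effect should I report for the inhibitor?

Let's start with the arithmetic: (6 − 4)/4 gives 50% more malondialdehyde than clamp-only. That direction makes sense, since inhibiting SIRT3 should weaken mitochondrial antioxidant defences. Before we credit the inhibitor, though, we need to see what else differs between those groups.

A 20 g mouse at 50 mg/kg needs 1 mg, which at 5 mg/mL means 0.2 mL of neat dimethyl sulfoxide. We are therefore giving 10 mL/kg, or about 11 g/kg, three times, and neither control receives any. Could we treat that as an inert vehicle? At a small fraction of this dose we might, but here we are roughly ten times above a usual allowance and approaching the acutely lethal range. We should expect peritoneal injury and systemic toxicity, and possibly deaths once we add pentobarbital and thoracic surgery, leaving us to assay selected survivors.

Can we at least say which way the solvent pushes the result? It scavenges hydroxyl radicals, so whatever remains at reperfusion could lower malondialdehyde and hide part of the drug's effect. Repeated tissue injury could instead raise it. If solvent alone gave 3, the inhibitor's effect would be 100%, and if it gave 6, the effect would be zero. Shifts large enough to matter are credible at this dose, and the sham group cannot separate them for us.

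So we have no percentage to report for the inhibitor itself. We could say only that 3-TYP plus solvent gave 50% higher malondialdehyde than clamping alone. Before starting, we should reformulate to about 1 mL/kg of dimethyl sulfoxide or less, using a tolerated co-solvent mixture or suspension, and add a clamped group given the identical vehicle on the same schedule. We then report 100 × (treated − vehicle)/vehicle.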